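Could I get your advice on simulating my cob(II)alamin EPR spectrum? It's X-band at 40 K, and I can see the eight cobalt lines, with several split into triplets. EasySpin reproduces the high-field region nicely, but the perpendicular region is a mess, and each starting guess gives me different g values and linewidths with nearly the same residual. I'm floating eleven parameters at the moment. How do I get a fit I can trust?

Float fewer parameters and, if you can, add a Q-band spectrum. At X-band, the perpendicular g values, cobalt couplings and broadening compensate for one another, so your equivalent fits probably mean that the data cannot determine all eleven.

First fit the high-field region alone, then fix g parallel and the parallel cobalt and nitrogen couplings. The triplets indicate one axial nitrogen, so start from typical base-on values: g of 2.27, 2.23 and 2.00, cobalt couplings of 30, 30 and 305 MHz, and an isotropic nitrogen coupling of 50 MHz. Keep the tensors collinear and use matrix diagonalisation in pepper, or the hybrid method with cobalt treated exactly.

Next fit just the two perpendicular g values and one linewidth. Release the perpendicular cobalt couplings afterwards, and add one strain term only if it clearly improves the residual. Run a global search followed by simplex from about twenty starts, then step each parameter through fixed values while refitting the rest. Where the residual stays flat, report a range. Fitting X- and Q-band together is the best way to narrow it.

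If systematic misfit remains, check for saturation at tenfold lower power, and look for a base-off component near g = 2.4. For aqueous free cobalamin, refreezing with 20 to 30% glycerol reduces aggregation broadening. Without Q-band, fix poorly determined couplings at literature values and say so.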